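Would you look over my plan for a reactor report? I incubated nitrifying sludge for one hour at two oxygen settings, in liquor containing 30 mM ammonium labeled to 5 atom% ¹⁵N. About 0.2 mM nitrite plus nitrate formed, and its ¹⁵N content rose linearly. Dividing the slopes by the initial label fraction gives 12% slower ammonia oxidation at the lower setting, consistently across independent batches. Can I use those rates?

Yes, you can use them. The initial fraction misleads when regenerated, unlabeled ammonium appreciably dilutes the tracer, especially if treatments differ in that dilution. With 30 mM ammonium, even a 1% relative decline would require about 0.3 mM of new ammonium within your single hour, more than the sludge oxidized. Dilution cannot plausibly explain a 12% difference.

Divide each ¹⁵N accumulation slope by 0.05, compare the oxygen settings across batches, and report the decrease with its confidence interval. You do not need a second tracer experiment.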